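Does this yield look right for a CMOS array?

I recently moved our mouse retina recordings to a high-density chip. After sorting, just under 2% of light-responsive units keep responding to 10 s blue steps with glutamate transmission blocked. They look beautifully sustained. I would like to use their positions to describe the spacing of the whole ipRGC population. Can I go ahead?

That yield is plausible for blockade, but anatomy predicts nearer 5%. You probably have an M1-enriched subset. Denser electrodes cannot recover a cell whose melanopsin current is too weak to make it spike once its synaptic input is gone.

In your next preparations, classify cells before adding blockers as well. Use a pair of cone-matched spectra, one strong and one weak for melanopsin, with even the weak one transiently saturating rods. Otherwise, rod differences can masquerade as melanopsin. Show each ten times for 10 s, interleaved and separated by 80 s in darkness.

For each unit, t-test firing during the last 5 s and the 10 s after offset. You want an excess for the strong spectrum in either window at p < 0.0025, without a similar excess in the first half second, when rods and cones dominate.

Map everything that passes this test or your existing one, since they pick out nearly separate cells. Call them putative, because a spectral difference does not prove intrinsic photosensitivity, and M5 cells may escape both tests. Experience elsewhere is mixed, so run melanopsin-knockout tissue through the same pipeline and adjust your thresholds against it.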